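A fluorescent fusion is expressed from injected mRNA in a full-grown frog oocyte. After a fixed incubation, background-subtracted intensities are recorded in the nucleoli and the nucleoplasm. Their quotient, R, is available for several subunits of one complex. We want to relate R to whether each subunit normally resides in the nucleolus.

Bound fluorescence requires an available site. Take N filled sites, a release rate k, and M sites created during incubation time t. If a fraction f of free protein is tagged, then

bound tagged protein ≈ f × [N(1 − exp(−kt)) + M].

In preassembled nucleoli, M is presumably small. If kt is also small, binding nearly vanishes and R shows no enrichment, even for a true resident. Faster-exchanging partners still accumulate. Since f cannot exceed one, extra mRNA helps little. Instead, raise M by injecting early embryos and measuring R after gastrulation. These rates are unmeasured, but the model explains why dyskerin accumulates in embryos and not detectably in oocytes.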